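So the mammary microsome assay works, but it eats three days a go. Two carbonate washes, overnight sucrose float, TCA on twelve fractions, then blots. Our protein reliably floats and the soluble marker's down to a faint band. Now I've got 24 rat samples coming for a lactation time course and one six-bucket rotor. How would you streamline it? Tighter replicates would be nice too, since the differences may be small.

I'd replace the carbonate washes with one saponin extraction, and the twelve fractions with a short step float, collecting just three: the floated membranes, the middle and the load.

That faint band suggests incomplete extraction. In casein-filled microsomes, carbonate can leave luminal protein that floats with the membranes and could blur small differences. To open the vesicles and dissociate casein micelles, incubate 100 µg protein for 30 minutes at 4°C in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. More Tween can strip bound protein. Pellet at 110,000 g for an hour, wash in 10 mM HEPES and pellet again.

For a roughly 5 ml tube, mix 0.5 ml of membranes with 1.5 ml of 2.3 M sucrose, overlay with 2 ml of 1.4 M and fill with 0.25 M. Try three hours at about 200,000 g at 4°C, if your rotor allows it at that density, and collect the upper interface with the top layer. Cut every tube at the same volumes. Concentrating the membranes in one fraction may also let you drop TCA, a common source of scatter. If the other fractions are too dilute, precipitate all three with deoxycholate as carrier.

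Tighter replicates aren't guaranteed, so first split one spare prep and run the old and new methods in triplicate. Compare the percentage floated, soluble marker carryover and recovery against input. Calnexin should float, with essentially all PDI released. This also shows whether your technical scatter is smaller than the differences you're after. If flotation is incomplete, keep the overnight spin with three fractions, which takes four nights and still saves most of the blotting. Simply pelleting the washed membranes is faster again, but only use that if it matches the float in both early and late lactation, since aggregates and casein can pellet too.

Run four batches of six, spreading the time points across batches so that a bad spin can't look like biology. Snap-freeze the microsomes in single-use aliquots and start with equal protein. At one or two batches a day, you should finish in about a week, blots included.

Keep each animal's fractions on one gel with a pooled reference, and stay within the linear range. Report the percentage floated and total abundance separately, because milk protein and ER content both change through lactation.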